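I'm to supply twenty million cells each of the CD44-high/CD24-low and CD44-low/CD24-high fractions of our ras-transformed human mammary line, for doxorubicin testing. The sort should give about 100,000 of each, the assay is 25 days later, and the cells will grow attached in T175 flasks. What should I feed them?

I need two identities to survive many doublings. My instinct is to use whatever enriches the rarer type, but a population's share can rise purely because its competitors die. That tells me nothing about whether it breeds true.

Here the instinct points to serum-free mammosphere medium, and could cost me both samples. In attached culture it can let stem-like cells throw off epithelial CD44-low/CD24-high cells by day 14, blurring their drug response, while the non-stem fraction fails to survive.

Odd as it seems, both can hold steady for about a month in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. I'll sort to above 99.5% and use that. Why it works is unknown, and results elsewhere are mixed, so I'll watch for epithelial islands and run CD44/CD24 beside parental cells every week and on day 25.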